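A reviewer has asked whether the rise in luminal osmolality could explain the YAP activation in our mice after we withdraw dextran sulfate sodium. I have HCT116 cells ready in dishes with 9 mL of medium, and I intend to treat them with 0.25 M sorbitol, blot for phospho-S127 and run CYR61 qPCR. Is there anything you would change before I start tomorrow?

Cut the sorbitol to 0.1 M, which matches the regenerating colon's rise of roughly 100 mOsm/kg. Add 1 mL of 1 M stock in medium per dish, give controls plain medium, and harvest protein after 20 minutes. Expect less phospho-YAP relative to total, and CYR61 induction. That response needs OXSR1 but apparently not NLK. From 0.2 M upward phosphorylation rises instead, so your planned dose could give the reviewer the opposite answer. Other groups' results are inconsistent, so check the reversal with additional dishes at 0.05, 0.2 and 0.4 M.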